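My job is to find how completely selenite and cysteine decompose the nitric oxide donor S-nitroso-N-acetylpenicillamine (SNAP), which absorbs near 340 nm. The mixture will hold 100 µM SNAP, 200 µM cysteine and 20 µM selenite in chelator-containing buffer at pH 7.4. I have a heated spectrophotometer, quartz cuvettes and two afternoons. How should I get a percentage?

Any absorbance method will equate remaining colour with remaining reactant, in a mixture that is making new substances. A detector adds up whatever falls in its window, whatever the source. Enzyme-activated imaging probes show this: left unwashed on tissue, the intact probe glows a little and is scored as activated.

For me, the uninvited contributor would be the products of selenite and cysteine. If they absorb at 340 nm, I'll report SNAP that is no longer there.

That does happen with the related S-nitrosoglutathione. With cysteine and 10 µM selenite it disappears in about five minutes, and then absorbance climbs to a steady level, even after A500 is subtracted. A finished reaction can look half done. For SNAP this is only a suspicion, and I can't borrow the timing.

So I'll scan 250–600 nm every 30 seconds for half an hour, longer if the band is still falling. Growth near 480 nm, also sought in a mixture without SNAP, should expose any such products. I'll calculate the percentage from the lowest A340 − A500, check in that spectrum whether the SNAP band is gone, and write "at least" if the trace rises afterward.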